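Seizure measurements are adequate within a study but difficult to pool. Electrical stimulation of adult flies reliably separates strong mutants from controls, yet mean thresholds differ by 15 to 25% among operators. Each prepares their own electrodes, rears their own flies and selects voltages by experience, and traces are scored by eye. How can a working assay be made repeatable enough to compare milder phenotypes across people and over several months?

I'd replace voltage selection by experience with a fixed protocol, and express every result relative to controls tested by the same person that day. Earlier trains, even subthreshold ones five minutes apart, may suppress later seizures, so different voltage sequences can produce different answers.

- Give each fly one train, for example 0.5 ms pulses at 200 Hz for 300 ms. Step down about 15% for the next fly after a seizure and up after a failure, estimating the 50% threshold from 25 to 30 flies. If flies are scarce, use a fixed ascending series with 15 minute rests. Suppression may outlast the rests and differ by genotype, so controls won't necessarily cancel it. Before relying on the series, start separate flies of each genotype above the typical threshold and check that a similar fraction seizes by the same maximum.
- Share one electrode design, with fixed exposed tip length, position and depth, since these determine the current reaching the brain. Check stimulator output across a resistor each session.
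- Rear backcrossed stocks together, matching food, density, temperature, age and sex. Allow at least a day after CO2 and test at a consistent time.
- Score blind against a written seizure definition and example traces, with a second person rescoring a subset.

Start by having everyone score the same 30 traces, then test flies from one batch with their own and shared electrodes. That shows how much comes from scoring, electrodes and handling. If the gap disappears with shared flies alone, rearing is the likely source.

For pooling, analyze log voltage with operator and day in the model, and chart a mild reference mutant over time to catch drift. You're ready when everyone recovers a similar mutant-to-control ratio, even if absolute voltages still differ.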